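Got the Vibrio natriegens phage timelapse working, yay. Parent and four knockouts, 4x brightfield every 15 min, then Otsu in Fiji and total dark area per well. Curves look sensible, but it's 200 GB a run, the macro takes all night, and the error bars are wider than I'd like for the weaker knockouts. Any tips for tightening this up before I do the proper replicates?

Nice work! The first thing I'd change is Otsu. If it's recalculated for every frame, the threshold moves with the image, and it will split even an empty well into dark and light, which can swamp weak phenotypes. Divide each image by a blank or a clean first frame, crop out the well wall, and apply one fixed threshold throughout, with exposure and illumination locked. Try mean optical density, the average of minus log(image/background), alongside it, since that keeps responding after coverage saturates.

If you're scoring biofilm, both readouts can hide a defect, because phage lysis can leave matrix-deficient V. cholerae in large dark aggregates. V. natriegens may differ, so check a mutant lacking matrix synthesis genes, with and without phage. If it forms clumps larger than the parent's colonies, set one maximum area in Analyze Particles for all wells, measure within that mask, and report the clumps separately. Confirm the ranking with a matrix stain, and rely on that if sizes overlap or the film is confluent.

For size and speed, test 4 by 4 downsampling on your existing run. It cuts 200 GB to about 12.5 GB, and total area rarely needs full resolution. If the curves match and colonies stay distinct, bin at acquisition or downsample straight afterwards, and save greyscale with lossless compression. Run Fiji with setBatchMode(true), one well at a time from a local SSD. I'd keep the 15-minute interval through growth and lysis because V. natriegens is so fast, then drop to every 30 to 60 minutes.

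If the error bars stay wide, plot the values as a plate map. An edge pattern suggests evaporation or temperature, so fill the outer wells with medium and scatter strains across the rest. Curves with similar shapes but shifted timing point to the inoculum or phage addition. Start from exponential cultures at matched OD, use prewarmed medium and one freshly titred phage stock, and add it quickly with a multichannel, because a few minutes matter with this organism.

For the proper replicates, five strains with and without phage at six wells each (five if you add the matrix mutant) fit the inner 60 wells exactly, with the outer ones as blanks. Run at least three separate days, preferably four or five for the weak knockouts, and compare each with the same day's parent, counting days as your n. Choose one summary beforehand, such as area under the curve. If the weak ones still overlap, pilot a lower phage dose, since several rounds of infection can amplify small differences.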